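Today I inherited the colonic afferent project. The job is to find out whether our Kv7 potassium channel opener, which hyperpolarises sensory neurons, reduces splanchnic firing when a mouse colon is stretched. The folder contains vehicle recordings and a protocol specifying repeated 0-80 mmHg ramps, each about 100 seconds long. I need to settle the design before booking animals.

I should ask whether this stimulus engages what the drug acts on. If I were inhibiting substance P release, it might not: that component emerges with long, intense distension, and I would need a slow ramp to 120 mmHg. But this opener hyperpolarises the neuron itself, making it harder to fire whether or not peptides are involved. A short ramp can detect that.

I will keep the inherited protocol, establish steady baselines, add the opener, and compare the change in firing with time-matched vehicle runs, watching that compliance stays constant.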